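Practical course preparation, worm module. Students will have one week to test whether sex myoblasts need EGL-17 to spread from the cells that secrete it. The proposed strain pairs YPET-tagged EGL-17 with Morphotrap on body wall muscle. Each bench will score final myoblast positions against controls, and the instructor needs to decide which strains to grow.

1. Omit that strain. Its trap does not visibly capture EGL-17, so migration looks normal although dispersal is required.
2. Grow Pmyo-3>egl-15(5a) animals with egl-17::mNeonGreen. This receptor sink needs no tag recognition and misplaces about half the myoblasts through partial depletion.
3. Grow egl-17::mNG::nlg-1TM, because tethering blocks dispersal and disrupts essentially every myoblast's migration.
4. Include otherwise wild-type worms expressing tethered ligand in muscles touching the myoblasts. Their disrupted migration shows it remains active.
5. Have students score these against controls once migration normally ends.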